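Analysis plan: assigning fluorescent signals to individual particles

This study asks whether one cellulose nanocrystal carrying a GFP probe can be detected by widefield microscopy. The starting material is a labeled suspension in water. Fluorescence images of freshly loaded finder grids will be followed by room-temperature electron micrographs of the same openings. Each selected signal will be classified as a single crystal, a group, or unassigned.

Classification requires that particles stay still between exposures. A grid loaded from water fails this requirement because drying rearranges and aggregates the crystals. Alignment beads cannot correct such independent movement, and drying beforehand greatly weakens GFP.

We will therefore analyze only crystals deposited in 1% gelatin, which keeps them dispersed, fluorescent and stationary without hiding them in TEM. Suspension at 0.002 mg/mL will be combined 1:1 by mass with 2% gelatin, held at 45 °C for 15 minutes, and cooled to room temperature. Each grid will receive 5 µL and be blotted after 2 minutes. Fluorescence will be recorded immediately, and TEM will follow once the grid is dry, with no intervening wash or stain.

An assignment will be accepted only when the surrounding pattern agrees in both images. TEM will determine the number of crystals per signal, and a gelatin-only grid will control for background. Because evidence for this preparation is limited, we will measure residual offsets after alignment. Matches will demonstrate that single crystals are detectable without establishing what fraction is detected.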